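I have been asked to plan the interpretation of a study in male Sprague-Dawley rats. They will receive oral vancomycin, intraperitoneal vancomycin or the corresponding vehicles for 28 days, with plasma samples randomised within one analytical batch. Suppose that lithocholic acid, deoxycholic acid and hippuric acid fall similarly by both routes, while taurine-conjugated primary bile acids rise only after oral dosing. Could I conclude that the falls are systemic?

Instrument drift is my first thought, but randomising one batch keeps it from tracking treatment.

The conclusion rests on one treated group being free of the influence under test. If that influence leaks into the control, agreement between groups gets mistaken for its absence. I remember that immune cells in collagen can drift outward even with attractant added evenly, possibly because binding leaves a gradient, so that control hides some directed migration.

My injected rats could likewise have gut exposure, and I would be crediting the host with bacterial changes. Repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid in rats despite mainly renal clearance, perhaps through delivery in bile. It does so without a clear rise in taurine conjugates, so that more selective marker cannot clear the injected group.

I could conclude only that both routes lower these metabolites. I will report each against its vehicle without subtracting one route from the other, request fecal drug and community measurements in both, and check kidney injury markers before interpreting hippuric acid.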